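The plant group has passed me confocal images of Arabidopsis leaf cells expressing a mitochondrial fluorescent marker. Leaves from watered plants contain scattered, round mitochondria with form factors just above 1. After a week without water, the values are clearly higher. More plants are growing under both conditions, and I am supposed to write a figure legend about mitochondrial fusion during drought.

A legend announcing fusion could have the direction backwards. Round objects already minimize perimeter²/(4π × area), so budding during division raises the score just as lengthening does. I do not know which happens in these leaves. I will request electron microscopy of watered and dry plants on day seven, measure the longest span of about 100–150 mitochondrial profiles per condition across several plants, and compare the distributions. Smaller profiles would support fragmentation, whereas longer ones with unbroken tubules would support elongation. Until then, my legend will say only "less circular."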